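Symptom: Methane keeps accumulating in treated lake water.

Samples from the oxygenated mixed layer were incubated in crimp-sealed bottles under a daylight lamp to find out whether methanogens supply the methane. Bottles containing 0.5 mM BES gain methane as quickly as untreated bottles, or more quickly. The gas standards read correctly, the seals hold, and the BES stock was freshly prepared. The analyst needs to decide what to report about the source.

Possible cause: BES can itself stimulate methane production under these conditions, sometimes by far more than the whole control rate. The comparison measures:

control rate − BES rate = eM − S

M is production by methanogens, e is the proportion suppressed, and S is the additional net production from other processes. Because S can offset eM, equal rates do not exclude or limit methanogens, even when inhibition is verified.

Action: Repeat the incubation as below. Step 3 matters most.

1. Prepare treated and untreated bottles for both light and dark incubation, and add a high-light set at about 500 µmol photons per square metre per second. Check for abiotic production using sterile-filtered water with and without BES. Comparable increases under BES and high light suggest phototrophs, but remember that light also inhibits methane oxidation.

2. Sacrifice three bottles per treatment at, for example, 0, 4, 8 and 24 hours, and record oxygen. Compare slopes with two-sided tests. Use piecewise regression on longer incubations, where gains and losses can alternate.

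3. Test initial and final samples, especially untreated ones, for mcrA and methanogen 16S rRNA genes and transcripts. Nondetection with adequate sensitivity points to a minor contribution. Expression combined with a fall under BES points to some contribution but does not quantify it.

4. Compare phnJ, pmoA, and protochlorophyllide and chlorophyllide reductase transcripts, each relative to recA. The first two track methylphosphonate cleavage and methane oxidation. Higher reductase expression under BES signals effects on other organisms.

5. Obtain each source signature from methane concentration (C) and carbon isotope value (δ), provided oxidation is negligible: δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial). Stimulated methane can fall below −55‰, so a light value does not prove methanogenesis.

Reporting: Without independent evidence, state only the net effect of BES. Sample several dates and use no fixed correction. The photosynthetic explanation is tentative, and the dark and filtered controls are suggested ways to check it in your own water.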